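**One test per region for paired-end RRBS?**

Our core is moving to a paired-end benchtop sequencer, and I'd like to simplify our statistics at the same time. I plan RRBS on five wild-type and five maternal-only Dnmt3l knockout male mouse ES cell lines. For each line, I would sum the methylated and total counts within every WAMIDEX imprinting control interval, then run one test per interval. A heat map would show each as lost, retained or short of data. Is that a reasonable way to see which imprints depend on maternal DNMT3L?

Your heat map could show Zac1 or Grb10 as weakly supported or short of data while clear evidence of loss sits in the reads you excluded. In RRBS of these cells, about half to nearly all hypomethylated CpGs at those two loci lie between or just outside the WAMIDEX intervals. Summing counts within an interval excludes them just as filtering a hit list does, whichever sequencer reads the library.

The catalogue probably breaks up or clips what is really one imprinted stretch. Other affected maternal control regions are detectable with the original coordinates, so success at those loci won't alert you to the omission.

You can keep the heat map, but define its rows from single CpGs first:

1. Retain the per-CpG counts for the whole genome in all ten lines.
2. Test wild type against knockout at each site. Reasonable starting cutoffs are 20 or more reads in every sample, a change of 25 or more percentage points and q ≤ 0.01.
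3. Draw each locus with its catalogued intervals, covered CpGs and methylation in both genotypes. Include the gaps and flanks, since this is where you recover the missing evidence.
4. Pick out adjoining hits that are near 50% in wild type and very low in the knockout. That is the pattern left when the single methylated allele loses its mark.
5. Fuse intervals when those hits lie between them, and push an edge outward when they lie beyond it. Retain edges whose covered neighbours show no such pattern.
6. Save the original and revised coordinates together, and report every change. Label a locus unassessable when nothing is covered inside, between or beside its intervals.

Then sum the counts over the revised regions, using the same coordinates for all ten lines. Build the heat map from those values and cite the per-CpG tests as your evidence of loss.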